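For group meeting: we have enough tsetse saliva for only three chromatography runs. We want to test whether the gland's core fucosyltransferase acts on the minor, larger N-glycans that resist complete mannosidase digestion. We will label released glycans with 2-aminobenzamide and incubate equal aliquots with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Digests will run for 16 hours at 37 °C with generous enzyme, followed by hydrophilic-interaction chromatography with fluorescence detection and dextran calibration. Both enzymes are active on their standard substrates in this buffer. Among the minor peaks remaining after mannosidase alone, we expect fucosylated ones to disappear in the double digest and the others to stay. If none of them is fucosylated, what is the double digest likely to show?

My first expectation is that, with no fucose to remove, the double digest should match mannosidase alone. That requires fucosidase activity to be the only thing I add to the third tube, yet I am really adding a preparation purified from kidney.

Why would these larger glycans resist mannosidase in the first place? Core fucose does not normally protect the mannose arms. Something probably caps an arm, and in an insect the likeliest cap is β-linked GlcNAc. These peaks should therefore be vulnerable to anything that removes it.

Kidney is rich in lysosomal glycosidases, including β-N-acetylhexosaminidase, which can carry through purification. I don't know how much this lot contains, but generous enzyme, 16 hours and tiny amounts of substrate give even a trace room to act. Once the cap is gone, the mannosidase in the same tube can trim the exposed arm down to Man1GlcNAc2. The peak would vanish without ever having contained fucose.

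Do the controls catch this? Activity on standard substrates shows that the intended enzymes work, but says nothing about side activities. The mannosidase-only run accounts for contaminants in the jack bean enzyme, and the buffer run shows what survives incubation. Neither contains the kidney preparation.

Could the products tell me instead? Losing core α1,6-fucose alone should move a peak earlier by roughly half a glucose unit, whereas uncapping and trimming would move it much further. But that product would merge with the large Man1GlcNAc2 peak expected from the major glycans, where I could easily miss a small gain. Fucosylated glycans could end up there too, so I would have spent the saliva without an answer.

So even with no fucosylation, the minor peaks may well shrink or disappear into Man1GlcNAc2, mimicking a positive result. I would expect an unchanged profile only if the fucosidase preparation leaves their caps intact. I would switch to a recombinant fucosidase active on labelled core-fucosylated glycans and, before using any saliva, confirm that a labelled, nonfucosylated, GlcNAc-capped standard survives the full double digest.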